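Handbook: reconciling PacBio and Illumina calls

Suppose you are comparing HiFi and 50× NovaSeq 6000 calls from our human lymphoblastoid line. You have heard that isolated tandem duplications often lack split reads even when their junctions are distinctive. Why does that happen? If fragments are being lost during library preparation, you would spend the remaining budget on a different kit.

Usually, too few correctly sequenced reads cross the junction. Some sites show very noisy reads, while the contribution of lost fragments remains unknown.

1. Build and verify each allele from HiFi reads, because consensus mistakes imitate bad sequencing.
2. Calculate the fraction of read-length junction windows scoring better with the duplication than without, since 0.5 or more marks a distinctive junction.
3. Count Illumina reads crossing that junction perfectly, since ordinary depth hides shortages. Supported, distinctive junctions average about 15–20.
4. Spend nothing on the kit for now, and accept the HiFi calls where perfect reads are scarce.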